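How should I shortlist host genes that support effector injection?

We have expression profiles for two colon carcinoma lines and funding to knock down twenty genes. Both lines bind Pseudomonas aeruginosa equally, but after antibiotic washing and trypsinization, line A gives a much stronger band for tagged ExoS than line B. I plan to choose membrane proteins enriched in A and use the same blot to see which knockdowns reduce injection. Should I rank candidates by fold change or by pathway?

Best answer: Before ranking anything, find out whether A internalizes more bacteria. Equal binding allows severalfold differences in uptake, even with Pseudomonas, and trypsin spares ExoS that internalized bacteria contain or secrete. You could spend all twenty knockdowns studying bacterial entry. Cell-associated CFU would never warn you, because it adds the inside and outside populations together.

1. Set up chamber slides with the same medium, dose, and infection time as your blots. Include an earlier time, while cells are still flat.
2. Stain external bacteria with a surface antibody before permeabilization. Then fix, permeabilize, and stain all bacteria in a second color. Any bacterium showing only that color is internal. Stain the ExoS tag and actin too.
3. Record internal and external bacteria per cell for around 150 cells per condition, spread over independent experiments. Look for ExoS concentrated around internal bacteria, which suggests secretion from within.
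4. Work out A/B for the band, the internal count, and the external count. This is the deciding comparison. If the band ratio resembles the internal ratio, suspect uptake. Dividing by external bacteria leaves the internal contribution in place.
5. Repeat the blot and counts for every strain or treatment, including each knockdown, and plot signal against uptake. ExoS itself affects uptake, so you cannot borrow counts from another strain. See whether conditions that even out uptake also even out the bands.
6. Blot for the RalA mobility shift. If A has more ExoS without more modified RalA, its band may not represent effector reaching host targets.

If uptake is minimal or matched, an injection shortlist is reasonable. If the band tracks uptake, your phenotype is more cell-associated ExoS with more internalization, and the screen needs rethinking. Support for this relationship is narrow and correlative, so rely on your own plot. It won't reveal how much ExoS remains inside bacteria or rule out some extra surface injection.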